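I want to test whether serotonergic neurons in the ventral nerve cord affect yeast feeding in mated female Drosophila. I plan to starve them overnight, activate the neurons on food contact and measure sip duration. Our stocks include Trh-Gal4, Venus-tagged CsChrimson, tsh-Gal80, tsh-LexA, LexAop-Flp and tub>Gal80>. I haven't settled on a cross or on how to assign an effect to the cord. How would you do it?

Every cross you could make from that list divides brain from cord by the same gene, tsh. A marker earns its reputation in the cells people have examined, and may well label others, which then get mistaken for the target. Neurofilament-M is a classic label for retinal ganglion cells, yet in young chick embryos the precursors of all the other retinal neurons briefly make it as well.

For you, the extras would be brain neurons, making the cord look responsible for something it may not do. In males, the Trh/tsh flip-out can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells. The SEL ones lie where sugar-responsive neurons are found, so longer sucrose sips after starvation can only be assigned to cord, SEL and PLP collectively. Females on yeast need their own check.

Build the flip-out, using everything except tsh-Gal80. Stain several females for Venus and serotonin, and count labelled SEL and PLP cells. If you find any, report the combined population. To claim the cord, remove that brain expression, confirm by imaging that it is gone, and see whether the effect persists.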